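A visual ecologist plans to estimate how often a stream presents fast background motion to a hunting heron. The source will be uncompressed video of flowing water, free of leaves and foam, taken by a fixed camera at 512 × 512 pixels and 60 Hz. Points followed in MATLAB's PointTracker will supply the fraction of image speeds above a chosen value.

That fraction depends on avoiding false speed spikes. On water lacking distinct objects, the usual 31 × 31 window with three pyramid levels makes large false jumps, which would count as fast motion. The customary 0.25-pixel forward-backward threshold also rejects most tracks. A much larger window combined with a single level reduces the jumps, although it runs more slowly. An 8-pixel threshold retains more tracks and is workable, without being an established optimum. Before counting fast steps, therefore, set BlockSize to [129 129], NumPyramidLevels to 1 and MaxBidirectionalError to 8.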